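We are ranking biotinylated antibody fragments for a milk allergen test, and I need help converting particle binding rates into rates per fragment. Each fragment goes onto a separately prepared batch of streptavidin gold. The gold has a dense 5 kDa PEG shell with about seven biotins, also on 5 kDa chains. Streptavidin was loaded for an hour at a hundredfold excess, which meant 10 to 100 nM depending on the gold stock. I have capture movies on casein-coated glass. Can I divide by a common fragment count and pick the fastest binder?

A particle's capture rate reflects how many working proteins it carries as well as how quickly each binds. Your batches probably differ in that number, so a common divisor could rank the preparations instead of the fragments.

Sparse biotin is largely submerged when its tether matches the surrounding brush. Streptavidin's association constant k may then be just 10²–10³ M⁻¹s⁻¹. Site occupancy is approximately 1 − exp(−kCt), with C the protein concentration and t the incubation time. Your batches could consequently differ almost tenfold in loading, with most particles in the dilute ones having no streptavidin to hold a fragment.

I would rebuild the comparison as follows.

1. Make one gold stock with 5 kDa biotin tethers standing above 3 kDa background PEG. This matters most. If the shell is fixed, move to micromolar streptavidin.
2. Introduce aliquots slowly into stirred streptavidin at 20, 200 and 2,000 nM, and incubate for an hour.
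3. Before adding fragments, wash and bring the samples to equal particle concentrations. Include any fragment-free material retained from your old batches.
4. Measure initial capture on biotin-coated glass and subtract a blocked control. Stay well below the transport limit, which makes different loadings appear alike. Size measurements cannot substitute for this.
5. Verify that the new stock's rate stops rising with streptavidin concentration, and take that plateau as the reference.
6. Calculate streptavidins per particle as m = N × (rate/reference rate), where N is at most seven. The fraction unable to carry fragments is exp(−m).
7. Split one saturated batch among all the fragments, load them identically, wash, and repeat the casein measurement under the same controls.

That gives a fair ranking if the fragments attach comparably. Absolute rates per fragment still require a fragment count, because each streptavidin can hold more than one.

The quoted constants are inferred from a narrow range of particles, and step 6 assumes linear capture. Try longer incubations on your old gold to learn whether its sites are slow or permanently hidden.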